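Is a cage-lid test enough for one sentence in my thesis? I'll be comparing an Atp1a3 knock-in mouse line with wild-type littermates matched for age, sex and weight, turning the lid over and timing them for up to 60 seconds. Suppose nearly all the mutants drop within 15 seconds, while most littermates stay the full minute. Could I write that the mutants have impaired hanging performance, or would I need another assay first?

Yes, you could write that with no further assay. In the result you describe, the mutants already fall clearly earlier than their littermates, and that is enough to show impaired performance.

Extra testing matters when lid times look alike and someone wants to call the mutants unimpaired. For instance, Atp1a3 +/D801Y mice on a C57BL/6NCrl background do not differ significantly from wild types in time on the lid, although they come off a thin rod much sooner. Faced with similar times, you would look at how the animals use their paws and tails and then try the same mice on the rod.

Your line involves the same gene, but your lid test would have caught the deficit. Nothing a rod could show would undo those early falls. Controls reaching the cutoff would not undo them either, since letting those mice hang longer could only widen the gap.

Plot each animal's time, state the 60-second limit, run your usual comparison for capped times, and keep the sentence as you have it.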